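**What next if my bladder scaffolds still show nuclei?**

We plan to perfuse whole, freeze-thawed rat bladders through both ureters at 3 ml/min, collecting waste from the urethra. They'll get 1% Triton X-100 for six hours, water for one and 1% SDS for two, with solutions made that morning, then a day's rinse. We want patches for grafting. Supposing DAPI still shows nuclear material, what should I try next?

**Best answer**

Stale detergent is the usual suspect, but yours will be hours old.

Consider instead that you're pumping into a soft bag with one narrow exit. Such a bag swells and exchanges its contents slowly, which probably strains the wall and lets loosened debris settle back onto it. With the urethra as that exit, a rat bladder retains two to three times more DNA than a freely drained one, and loses much of its collagen and glycosaminoglycan. You might read the nuclei as undertreatment, add SDS time, and strip more matrix for little gain.

So change the drainage first. Cut off the apex, letting fluid enter by the ureters and leave through the cut without filling the organ. Keep your flow rate and schedule, and clear or widen the opening if you see swelling or pooling. Then repeat the DAPI, looking for no nuclear material in a wall about as thick as native.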